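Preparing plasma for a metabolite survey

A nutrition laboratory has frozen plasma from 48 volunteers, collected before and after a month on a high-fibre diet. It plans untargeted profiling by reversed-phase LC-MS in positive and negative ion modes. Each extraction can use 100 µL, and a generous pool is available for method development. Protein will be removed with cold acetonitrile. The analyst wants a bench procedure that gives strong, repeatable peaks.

Bring the plasma to 1% (v/v) formic acid before it meets the acetonitrile. Solvent alone removes protein well, but can leave weaker and more variable signals. The likely explanation, still unproven, is that hydrophobic metabolites stay bound to carrier proteins and are discarded with the pellet unless acid frees them first.

Dose and order matter most. Lower concentrations fall short, and going up to 5% adds nothing. Neither acidifying the finished extract nor using an acidic mobile phase recovers the signal.

1. Calculate the acid volume as sample volume ÷ (stock percentage − 1). For 100 µL of thawed plasma, add 11.1 µL of 10% aqueous formic acid.
2. Vortex for 30 seconds and place on ice, keeping the contact time short and equal for all tubes.
3. Add four volumes of cold acetonitrile, about 445 µL, and vortex for 30 seconds.
4. Chill for 30 minutes.
5. Centrifuge at 16,000 × g for 15 minutes at 4 °C and collect the supernatant.

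Treat blanks and pooled controls identically. The solvent ratio, timings and spin are conventional starting points.

The supporting evidence is limited, so test the pool first. Extract at least five replicates with acid and five without, run both polarities, and calculate each feature's coefficient of variation (CV) as 100 × standard deviation ÷ mean. Adopt the pretreatment if intensity rises, more features fall below 30% and 5% CV, and priority analytes are preserved. Expect stronger signals in both modes, with precision improving mainly in positive mode. Total feature count may dip and should not decide the matter.

Some amino acids, including glutamine and tryptophan, can lose signal. Highly polar or acid-labile targets, lipidomics, other solvents and other matrices need separate validation. Once you have chosen an extraction, use it for the entire study.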